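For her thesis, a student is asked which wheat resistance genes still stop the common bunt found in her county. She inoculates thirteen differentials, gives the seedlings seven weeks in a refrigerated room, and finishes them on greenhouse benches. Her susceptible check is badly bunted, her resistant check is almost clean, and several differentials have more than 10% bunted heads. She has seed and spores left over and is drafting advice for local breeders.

**Question 1. Can she report that the genes in those differentials are overcome, given that both checks behaved?**

No, she can report only unconfirmed failures. The 10% boundary does not carry over from field plots to plants given long, uniform cold and then grown inside. That routine can favor infection and weaken certain resistances, so a large share of indoor failures, perhaps most, may pass outside. Her checks sit at the extremes, where scores change little, and therefore offer no assurance about the lines between them.

**Question 2. What should she do to reach a verdict?**

She should treat seed of every differential and both checks with her remaining spores, at about 0.75 g per 100 g. She should sow it outdoors in autumn, once the soil is at 5–10 °C, in at least two randomized blocks with around 140 plants to a plot, and do so again a year later.

Any head containing a bunted spikelet counts as diseased, and incidence is 100 × diseased heads / all heads. Passes are suspect if the susceptible check falls short of roughly 50%. A gene is overcome when its field incidence is repeatedly above 10%, and is kept when incidence remains at or below that. Close or contradictory results need more field testing, because an indoor repeat would confuse virulence with environment.

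**Question 3. What should she advise if a gene fails on the bench but passes outside?**

Breeders should keep it, label it as possibly environment-sensitive and use it alongside other effective genes, particularly where seedlings endure similarly long cold. If a line cannot survive winter outdoors, she must leave its status open. Support for the indoor effect is still slim, and chilling is only the likely cause, so she should show both verdicts for every line without applying a blanket adjustment. Her advice covers her own spore collection and does not extend to dwarf bunt or other regions.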